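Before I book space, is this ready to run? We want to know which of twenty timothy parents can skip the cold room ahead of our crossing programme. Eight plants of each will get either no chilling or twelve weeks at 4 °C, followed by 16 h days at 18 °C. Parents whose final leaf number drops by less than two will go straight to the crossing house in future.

Not quite. You would be dropping a treatment because an indirect sign failed to move. That is only safe if the sign reliably moves whenever the outcome does. When other processes can hold it steady, individuals that depend on the treatment get sorted in with those that don't.

Your sign is leaf number, and the outcome you need is a head to pollinate. The two track each other in winter cereals, but timothy can stay vegetative and still make few leaves, perhaps because its growth is diverted into side tillers. Your rule will put too many parents on the no-chill list, and some may flower weeks late or miss the crossing season altogether.

A flat leaf count cannot show that timothy has no vernalization response. Keep the two treatments, but record heading date and the fraction of plants heading over about 100 days. Classify main and side tillers separately as vegetative, elongating or generative, since a stem with palpable nodes may still have a vegetative apex. Exempt only parents that head equally quickly and completely without cold. Write "at 16 h" on that list, as the answer depends on daylength: a northern parent can need chilling there yet head unchilled at 20 h.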